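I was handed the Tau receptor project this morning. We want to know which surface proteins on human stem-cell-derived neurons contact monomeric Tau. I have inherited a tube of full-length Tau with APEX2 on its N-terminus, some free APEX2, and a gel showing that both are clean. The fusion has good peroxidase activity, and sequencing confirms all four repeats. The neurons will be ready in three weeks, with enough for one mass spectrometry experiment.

The enzyme is on the N-terminus, and that worries me. I can see the logic, since the heparin-binding repeats are far away. But APEX2 in that position can eliminate cell binding, probably by covering a separate membrane-binding region. Neither the gel nor the activity assay would reveal this. I could spend all my neurons and wrongly decide that they have no receptor.

So I need to clone and purify the C-terminal fusion first. I won't count on a longer linker or extra protein to save the old one. On neuroblastoma cells, I'll compare both fusions and free APEX2 at 50, 100, 200 and 400 nM, for 30 minutes at 4 °C without serum. Then I'll wash cold, blot the retained protein beside the inputs, and subtract the free enzyme signal at each dose.

I expect the C-terminal curve to climb, but the evidence for this is narrow, so my own titration will decide. If neither climbs, I'll try untagged Tau. Only a fusion that demonstrably binds goes onto the neurons.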